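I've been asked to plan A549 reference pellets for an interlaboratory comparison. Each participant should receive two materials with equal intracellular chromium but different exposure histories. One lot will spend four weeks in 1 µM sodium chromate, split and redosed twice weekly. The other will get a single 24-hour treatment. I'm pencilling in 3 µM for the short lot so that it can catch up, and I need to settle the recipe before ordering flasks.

My 3 µM goes the wrong way. On this schedule, A549 cells in 1 µM chromate settle within a week at about a third of their 24-hour chromium, despite the fresh doses. Even equal dosing would leave the short lot about three times too rich, and tripling its dose would widen the gap.

So the long lot has to set the target. Before production, I'll run its schedule for two weeks and sample weekly, with a 24-hour 1 µM treatment and untreated flasks alongside. For each harvest, I'll divide the chromium amount by the product of cell count and mean cell volume.

My trial dose for the short lot is then 1 µM × long-exposure level / 24-hour level, which should come to around 0.35 µM. Uptake may not scale neatly that low, and I can't ship pellets on arithmetic alone. I'll test 0.1, 0.2, 0.35, 0.5 and 1 µM under production conditions and interpolate from the measured chromium. I'm crossing out 3 µM and ordering pilot flasks first.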